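A polymer that softens too readily seems to need more crosslinker. With 1,3-diaminopropane and acetoacetate-bearing chains, it may have had too much already. Surplus linker probably loops back on itself, occupying sites without connecting chains.

Similarly, fluorine analysis needs a hot furnace to form light-absorbing gallium fluoride, but extra heat lowers readings when calcium is present, probably by letting it capture fluorine. In each case, forcing the process eventually favours a competing outcome.

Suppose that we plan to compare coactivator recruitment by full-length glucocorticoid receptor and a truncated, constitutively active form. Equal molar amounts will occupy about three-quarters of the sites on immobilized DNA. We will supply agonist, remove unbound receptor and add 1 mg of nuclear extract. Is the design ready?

Again, a high setting has been chosen without trying a lower one.

| Case | Drive | Wanted result |
|---|---|---|
| Polymer | Linker | Joined chains |
| Furnace | Heat | Gallium fluoride |
| Pulldown | Receptor | Captured coactivator |

An overloaded form could falsely appear to recruit poorly. This can happen with the androgen receptor variant ARv7, for unsettled reasons. For glucocorticoid receptor it is only a suspicion.

Check before comparing, because additional factor can reduce coactivator recovery without saturating the DNA, even when unbound factor is removed. Run each form through every step at 0.06 to 4 µg, doubling each time, alongside a no-factor control. Falling recovery of a known coactivator at higher inputs would reveal overloading. Use each form's lowest near-maximal input, even if the two are several-fold apart.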